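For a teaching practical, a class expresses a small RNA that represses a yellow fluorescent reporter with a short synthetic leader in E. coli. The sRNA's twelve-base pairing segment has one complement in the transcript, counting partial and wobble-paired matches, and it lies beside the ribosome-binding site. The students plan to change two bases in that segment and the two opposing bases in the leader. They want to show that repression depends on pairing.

Question 1. What must be checked first, before ordering anything?

Answer. Count the places where the mutated segment could pair. When it has two sites, an sRNA mutation disrupts both, and repairing one can fail to rescue even though that site is real. Such targets need compensation at each site and at both together. This transcript has only one match, weak ones included, so the class should proceed as planned.

Question 2. Which measurements are needed?

Answer. Measure the original and altered reporters with empty vector, original sRNA and altered sRNA, giving six combinations. The edits should spare the Shine-Dalgarno core, start codon and local folding. For each reporter, fold repression equals its empty-vector fluorescence divided by its fluorescence with sRNA.

Question 3. How should the outcome be read?

Answer. If each reporter is repressed by its matching sRNA and escapes the other, pairing is established without additional reporters. If rescue fails, there is no second site to repair, so the students should consider a misfolded RNA, an incorrectly predicted duplex or an indirect effect.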